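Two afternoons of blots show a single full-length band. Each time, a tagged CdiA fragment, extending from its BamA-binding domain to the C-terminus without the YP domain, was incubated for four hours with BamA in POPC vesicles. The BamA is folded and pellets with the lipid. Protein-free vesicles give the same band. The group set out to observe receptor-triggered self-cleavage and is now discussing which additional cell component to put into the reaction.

**Question 1. Do the blots show that a component is missing?**

No. POPC is unsaturated, and unsaturated phosphatidylcholines do not support detectable cleavage of this fragment even with good BamA. The useful range is narrow: saturated PCs with 10 to 14 carbons per chain, of which DMPC is best. Moving to E. coli polar extract would also give a blank. Although BamA folds barrels in extract, CdiA seems to use it as a docking site and enter the bilayer without its gating action.

**Question 2. What should the next experiment be?**

Repeat the assay in DMPC before adding anything else.

1. Add 40 µl of 20 mg/ml DMPC, sonicated in water, to 200 µl of 10 µM BamA in pH 8 Tris-buffered saline with 0.03% dodecyl maltoside. Make protein-free vesicles alongside.
2. Leave on ice for five minutes, dilute with 8 ml of buffer lacking detergent, and keep cold for 30 minutes.
3. Spin for two hours at about 250,000 × g. Take up the pellet in 200 µl and sonicate briefly to translucency.
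4. Dilute CdiA straight from urea to 1 µM with about 2.5 µM reconstituted BamA. Take samples for four hours at a steady 25 °C, just above the lipid's melting point.
5. Detect the N-terminal tag and divide the cleaved signal by the sum of both bands.

**Question 3. What would count as success?**

Look for roughly 70% cleavage or better with BamA and only around 10% without it. That small background is no reason to retreat to a stricter lipid, which can remove the signal too. Confirm that a binding mutant falls near background and that a cleavage-site mutant remains whole. If the yield stays low, pellet and carbonate-wash the vesicles to see whether insertion occurred. DMPC may succeed because its thickness resembles the outer membrane's, but this is unproven, and other temperatures or blends could rank differently.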